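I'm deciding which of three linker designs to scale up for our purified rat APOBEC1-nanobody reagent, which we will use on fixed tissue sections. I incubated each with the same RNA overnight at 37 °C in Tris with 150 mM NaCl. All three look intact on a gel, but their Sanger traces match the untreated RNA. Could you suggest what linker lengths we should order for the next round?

Hold the order, because salt probably silenced all three designs. Expect blank traces even at 75 mM NaCl, or at 25 °C. Repeat with 1.2 µM enzyme and 0.1 µM RNA for 16 hours at 37 °C in about 20 mM NaCl, including whatever the protein stock contributes. Rank designs by T/(C+T), treating roughly 25% as good. Findings differ across labs, so check each at 20, 50, 75 and 150 mM. On sections, keep editing off with ice-cold PBS during binding and washing, then restart it with two low-salt rinses and warming.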